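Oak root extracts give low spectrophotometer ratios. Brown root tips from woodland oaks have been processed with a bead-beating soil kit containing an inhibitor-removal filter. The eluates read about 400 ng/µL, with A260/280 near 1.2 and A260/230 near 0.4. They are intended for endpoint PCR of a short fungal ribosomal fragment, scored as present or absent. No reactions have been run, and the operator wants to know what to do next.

Run a trial PCR before replacing these extracts. Root phenolics can spoil absorbance ratios without inhibiting polymerase at working dilution, and a multicopy target needs little DNA. Dilute by the reading divided by 20, here 20-fold, even though the reading is probably inflated. Use 2 µL per 25 µL reaction, and keep any extract that gives the expected band beside a blank no-template control. For failures, try more template, less template and a spike of amplifiable DNA. Success is not assured for oak, so test a few tubes first.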